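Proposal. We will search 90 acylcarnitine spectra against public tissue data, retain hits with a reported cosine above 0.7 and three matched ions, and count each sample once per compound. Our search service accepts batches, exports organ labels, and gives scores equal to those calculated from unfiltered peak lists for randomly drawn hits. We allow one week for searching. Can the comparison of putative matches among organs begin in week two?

Review. Repeated scans might be expected to inflate the totals, but counting each sample once deals with that. I paused longer over the direct passage from search score to tally. Fast searches often compare reduced versions of the data, which probably conceals evidence against a match. With a tool such as FASST, most hits can fail the same cutoff on raw spectra, and the schedule would need room to rescore them all.

That overcount requires a gap between the reported cosine and the raw one. Your service shows no such gap on randomly drawn hits, which is the appropriate test that a tool already scores raw spectra. Recalculating the rest would return numbers you already have. I support the timetable as written: filter on the reported scores, join the organ labels, and start comparing in week two.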